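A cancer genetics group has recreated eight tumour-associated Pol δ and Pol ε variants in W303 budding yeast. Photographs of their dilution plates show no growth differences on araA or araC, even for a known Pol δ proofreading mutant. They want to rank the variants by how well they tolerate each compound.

Scoring all eight variants as tolerant would credit the polymerases with resisting nucleotides they may scarcely have met.

Consider what produces a faint spot. Inhibition depends on both the supply of analogue triphosphate and the cell's ability to cope with it. Supply requires uptake followed by phosphorylation. When supply is near zero, every variant looks alike.

Native uptake suffices in defined medium without thiamine, adenine, uracil and leucine, leaving the initial phosphorylation as the main constraint. Both added genes should therefore encode kinases: human ADK for araA and human DCK for araC. These assignments follow substrate preferences, and single-gene strains would test them. A transporter paired with DCK risks leaving araA weakly activated.

Integrate the two kinases in every strain, repair any auxotrophies that prevent growth on this medium, and titrate from about 10–20 μM. Choose doses that inhibit the known proofreading mutant but spare the engineered parent, then follow threefold dilutions for five days. Pol ε variants may need more drug. Finally, a ranking assumes equal supply, so blot for both kinases throughout the panel.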